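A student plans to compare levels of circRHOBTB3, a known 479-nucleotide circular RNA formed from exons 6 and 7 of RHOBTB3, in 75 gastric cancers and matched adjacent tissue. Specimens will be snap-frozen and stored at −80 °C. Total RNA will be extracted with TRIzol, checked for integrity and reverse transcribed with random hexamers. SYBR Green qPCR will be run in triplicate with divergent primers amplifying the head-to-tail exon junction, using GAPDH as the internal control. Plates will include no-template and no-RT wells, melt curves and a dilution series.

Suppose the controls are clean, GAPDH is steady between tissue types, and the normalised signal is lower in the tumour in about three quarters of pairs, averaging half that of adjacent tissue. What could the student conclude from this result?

I'll follow the circle from the operating theatre to the plate. Once the blood supply is clamped, it sits in warm, hypoxic tissue until freezing. With no free ends, it resists exonucleases and generally outlasts linear messages, so a short wait shouldn't halve it. Faster GAPDH decay in adjacent mucosa could inflate the ratio there, but that would need about a one-cycle shift, which steady GAPDH and intact RNA argue against. Freezing and TRIzol then stop further turnover.

During reverse transcription, random hexamers can prime it despite its lack of a poly(A) tail. The enzyme may travel around it more than once, inflating junction copies, but it is the same 479-nucleotide circle in both tissues, so that should cancel. Linear RHOBTB3 offers the divergent primers no ordinary product, and rare template switching is unlikely to rival a known circle's signal.

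I also ask which cells it came from. Tumour and adjacent tissue contain different proportions of epithelium, stroma and muscle, and that could contribute appreciably to a twofold difference. This limits claims about individual cancer cells, while leaving the tissue measurement valid.

I'd conclude that circRHOBTB3 is less abundant in these gastric cancers than in matched adjacent tissue, by about half on average and in roughly 56 of 75 pairs. The result doesn't establish that it suppresses tumours, or that the circle falls independently of its host transcript, which would need functional experiments and a linear RHOBTB3 assay respectively.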